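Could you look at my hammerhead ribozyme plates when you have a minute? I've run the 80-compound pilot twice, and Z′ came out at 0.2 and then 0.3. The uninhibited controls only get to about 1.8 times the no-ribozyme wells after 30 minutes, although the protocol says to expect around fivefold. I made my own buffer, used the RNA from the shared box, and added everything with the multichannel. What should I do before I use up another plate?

Hold off on the compounds and run a few control wells first. With only a 1.8-fold window, ordinary pipetting scatter will sink Z′. My first suspect is the buffer, since low magnesium or pH slows hammerhead cleavage, followed by degraded shared RNA.

1. Check your recipe for final magnesium concentration and stray EDTA, and measure the pH at assay temperature.
2. Compare your raw readings with a good run at the same gain. Low uninhibited wells suggest slow cleavage, while high no-ribozyme wells suggest degraded substrate.
3. Test your buffer and a proven batch against both the shared RNA and fresh aliquots, with and without ribozyme, in triplicate. Follow the annealing step, start with magnesium, and read those 24 wells every minute for an hour.
4. Replace whichever reagent the problem follows. Background that climbs without ribozyme points to RNase contamination.
5. If everything stays poor, run the samples on a denaturing gel. Good cleavage sends you to the filters and gain, and poor cleavage to RNA concentration and folding.

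Once you're near fivefold, run 16 wells of each control with the screening DMSO concentration, and repeat the pilot when Z′ exceeds 0.5. Look for stripes in your old data too, as they can reveal a bad multichannel tip seal. Reverse pipetting and a quick plate spin will help reduce scatter.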